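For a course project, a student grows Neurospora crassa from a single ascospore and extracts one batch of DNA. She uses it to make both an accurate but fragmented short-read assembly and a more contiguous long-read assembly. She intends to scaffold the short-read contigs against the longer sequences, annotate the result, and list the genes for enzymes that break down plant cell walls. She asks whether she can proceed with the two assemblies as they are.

Question 1. Under what circumstances does a guide assembly introduce false gene copies through its alleles?

Answer. This happens when the guide holds several haplotypes of the same region and the scaffolder installs them at different sites. A Supernova megabubbles export from pooled diploids can make a large share of BUSCOs appear twice, even with nonredundant starting contigs. Such projects need a single individual's pseudo-haplotype, screened and purged as necessary.

Question 2. Which detail decides whether that concern applies to her culture?

Answer. The culture came from one ascospore. In this species, that gives a haploid mycelium with genetically identical nuclei. Since both assemblies derive from its DNA, there is no alternative haplotype for either to contribute.

Question 3. What should she do next, and how should she interpret similar enzyme genes?

Answer. She should scaffold as intended, perform the ordinary checks for completeness and misjoins, and annotate. No haplotype removal is called for. Similar genes at distinct, well-supported positions can be read as paralogs and counted, using one isoform per locus.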